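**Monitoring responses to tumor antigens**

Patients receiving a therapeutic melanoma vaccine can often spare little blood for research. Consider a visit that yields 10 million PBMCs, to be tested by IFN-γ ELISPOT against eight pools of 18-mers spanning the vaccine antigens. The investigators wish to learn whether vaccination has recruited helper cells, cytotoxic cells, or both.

Each spot marks a T cell that has met its peptide on an HLA molecule. CD8 cells carry class I molecules themselves and probably serve as one another's presenters. Even when isolated and still attached to magnetic beads, they produce about as many spots as CD4-depleted PBMCs. CD4 cells appear more dependent on accessory cells, and selecting them may reduce counts to a third.

The customary pair of depletions thus uses twice the blood required. Instead, mix the entire sample with anti-CD8 Dynabeads for 20 minutes at 4°C and keep both fractions. For N starting PBMCs, resuspend each in N/(5 million) ml. At 100 µl per well, this patient provides 20 bead-bound CD8 wells and 20 unbound CD4 wells.

Dose them differently. CD8 wells require 3.3 µg/ml of each 18-mer, whereas CD4 wells receive 0.33 µg/ml, since the larger amount may remove roughly two-thirds of their signal. After 24 hours, express spots per 500,000 starting PBMCs.

The CD4 penalties are provisional, and CD8 equivalence is uncertain for weak responses, which are common with tumor antigens. Titrate both fractions and check against CD4-depleted cells from known responders.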